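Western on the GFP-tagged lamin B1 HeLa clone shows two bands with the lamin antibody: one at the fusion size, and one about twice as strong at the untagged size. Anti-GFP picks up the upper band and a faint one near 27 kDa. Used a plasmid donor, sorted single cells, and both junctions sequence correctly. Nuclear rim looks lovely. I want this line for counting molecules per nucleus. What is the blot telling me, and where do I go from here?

Most likely only some of the LMNB1 alleles are tagged. HeLa is roughly triploid, so one tagged and two untagged copies would fit your blot, and correct junctions say nothing about the other alleles. Counting GFP would then report only about a third of the lamin B1.

The faint 27 kDa band is probably free GFP clipped off during lysis. Less likely, it is made in the cells, by cleavage or from a stray donor copy, which matters because it would inflate your counts.

I'd work through it in this order:

1. Run a PCR with both primers outside the homology arms and sequence the short product. Wild-type sequence or small indels confirm untagged alleles. Also check that every cell has a green rim, to exclude a mixed clone.
2. Measure GFP, LMNB1 and plasmid backbone copy numbers by digital PCR or qPCR. GFP copies should equal the number of tagged alleles, with no backbone. Choose the reference locus carefully, since HeLa is aneuploid.
3. Lyse cells directly in hot SDS sample buffer and blot a dilution series beside parental cells. If free GFP disappears, it was a preparation artefact. If it remains, look for diffuse fluorescence, and change clones if it is substantial or there are extra insertions.
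4. For absolute counting, retarget this clone or screen more clones for complete tagging. Check that the guide still matches the remaining alleles and cannot cut the tagged one. Sort the brightest cells, then keep clones with no untagged band and normal total lamin B1, growth and nuclear shape.

If complete tagging proves harmful, or an estimate will do, keep this clone and divide your GFP count by the tagged fraction. Measure that fraction on replicate fluorescent blots in the linear range instead of assuming one third, because the fusion may be expressed or transferred differently. Either way, calibrate against a standard with the same GFP variant and allow for some of the GFP being nonfluorescent.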